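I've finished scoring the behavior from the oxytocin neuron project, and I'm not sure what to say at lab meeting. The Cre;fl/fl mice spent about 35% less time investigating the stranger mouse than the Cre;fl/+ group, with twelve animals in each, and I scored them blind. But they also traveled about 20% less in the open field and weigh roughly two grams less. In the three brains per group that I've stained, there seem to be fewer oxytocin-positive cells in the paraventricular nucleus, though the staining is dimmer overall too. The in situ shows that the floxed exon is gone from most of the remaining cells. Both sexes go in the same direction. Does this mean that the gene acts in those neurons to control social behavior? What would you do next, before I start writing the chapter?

It may, but you haven't yet shown a specifically social effect, or that it arises in those neurons. At lab meeting, I'd say that the mutants show reduced social investigation, lower activity and weight, and possibly reduced oxytocin staining.

My first experiment would compare Cre-negative fl/fl mice with wild type littermates. Your groups differ in floxed allele dose throughout the body, and intronic loxP sites can impair a gene without Cre, even after cassette removal. That could produce smaller, less active mice, whereas oxytocin deficiency tends to leave weight unchanged or increase it. Your in situ supports deletion, but doesn't show that deletion caused the phenotype. Weigh any Cre-negative fl/fl mice you have now and measure the gene's protein in the hypothalamus, since qPCR can look normal when protein is missing. Also test ear and cortex DNA from your tested mice for the deleted allele, to catch germline or ectopic recombination.

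Next, use your existing videos to ask whether they simply explore less. Score approaches, bout length and, if available, preference for the stranger over an object. The 35% and 20% figures aren't directly comparable. Reduced social preference with normal object investigation would be much more persuasive.

The dim staining could mean less peptide per cell, cell loss or staining variation. Stain about six brains per group together and count blind at matched levels. Oxytocin in situ will help, but a Cre-dependent reporter is better because it marks cells that have stopped making oxytocin.

Then run a cohort containing Cre;fl/fl, Cre-negative fl/fl, Cre;+/+ and wild types, sized from your present variance, with object investigation and an olfactory test. If only Cre;fl/fl mice are affected and deletion is restricted, you can attribute the phenotype to loss in oxytocin cells. If fl/fl alone is affected, the conditional effect is whatever exceeds that baseline, and if Cre adds nothing, the gene's site of action remains unproven. Your fallback is Cre-dependent viral knockdown or CRISPR in adult oxytocin-Cre mice, which also separates adult function from development.

Start the breeding now and draft the methods and results while you wait, leaving the chapter's central claim open.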